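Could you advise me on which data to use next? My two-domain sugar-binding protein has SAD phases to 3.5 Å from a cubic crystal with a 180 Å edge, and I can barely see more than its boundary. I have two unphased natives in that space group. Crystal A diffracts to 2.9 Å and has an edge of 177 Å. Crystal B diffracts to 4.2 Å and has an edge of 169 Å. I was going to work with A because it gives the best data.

Go ahead with A. The best-diffracting crystal is a risky averaging partner when its cell has shrunk substantially, because the domains may have moved beyond what one operator can describe. Here A is also your closest cell, only 1.7% shorter, so there is no reason to detour through weaker data. Density-modify the SAD map, mask tentative helices and index consistently. Then run cross-crystal averaging with A's amplitudes and sigmas, refining a near-identity operator. Extend the phases gradually, and build once both domains are interpretable.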